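Can a method that needs double-stranded DNA work on a sample treated to pull the strands apart? Sometimes it can. Certain alkaline extracts of bacteria sequence well after clean-up, although how enough DNA survives or re-forms is unknown. Some other extraction buffers fail, so each needs a trial.

In general, knowing that a process is damaging doesn't tell you whether it leaves enough to measure.

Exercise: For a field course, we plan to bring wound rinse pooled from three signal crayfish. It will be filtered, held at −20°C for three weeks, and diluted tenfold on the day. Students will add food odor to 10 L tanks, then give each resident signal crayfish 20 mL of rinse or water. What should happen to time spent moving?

Solution: As with the DNA, a step with a destructive reputation lies between collection and detection. Freezing takes the place of alkali, rinse that of the extract, and the animal that of the sequencer. Predicting no response may therefore underestimate what is left, and lead us to kill new donors for every class.

The analogy cannot supply a shelf life. That comes from northern crayfish, whose rinse can still reduce movement after about a month frozen, even diluted a hundredfold. The cause is unknown and labs have had mixed success, so for signal crayfish we should tentatively predict more slowing with rinse than with water.

Check before the course. Collect 100 mL per donor, freeze the pool immediately in single-day tubes, and after three weeks compare it with equally diluted fresh rinse and water. Require 30 seconds of baseline movement in five minutes. If only fresh rinse works, use fresh. If both do, supply every class from the pool, using each tube within 3.5 hours of thawing.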